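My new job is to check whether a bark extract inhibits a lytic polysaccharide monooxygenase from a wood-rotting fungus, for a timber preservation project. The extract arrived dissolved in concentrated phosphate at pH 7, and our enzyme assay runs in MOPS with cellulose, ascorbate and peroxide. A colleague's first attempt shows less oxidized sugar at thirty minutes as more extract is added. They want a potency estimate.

Every dose also adds phosphate, which can make some LPMOs die sooner and undergo reduction about ten times more slowly. I need matching phosphate-only controls before crediting the bark. I will collect time courses with and without phosphate, compare initial slopes, and add fresh enzyme to curves that stall with peroxide left. A restart means inactivation. Impaired reduction only lowers yield when re-reduction cannot keep pace, so I will also see whether the difference grows as ascorbate drops toward 25 µM. With so few enzymes characterized, I cannot predict this one's response.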